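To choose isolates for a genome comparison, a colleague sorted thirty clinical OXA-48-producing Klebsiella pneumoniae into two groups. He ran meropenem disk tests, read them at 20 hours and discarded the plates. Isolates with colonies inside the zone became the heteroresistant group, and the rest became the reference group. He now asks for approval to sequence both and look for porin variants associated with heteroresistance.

Sequencing should wait, because the reference group has not been shown to be negative. In OXA-48-like producers, colonies can remain unseen at 20 hours and emerge by 40. Any such isolates among the references could obscure a real association, or turn the analysis into one about how quickly colonies appear.

He should relabel that group undetermined and replate it on Mueller–Hinton agar with 10 µg meropenem disks, adding meropenem–avibactam disks (10 µg plus 5 µg) if available. After 18–20 hours at 37 °C, he should measure and photograph the zones, then continue the same plates to 40 hours. A susceptible control must keep a clear zone throughout, or the run needs repeating. Clear control and combination zones weigh against drug decay as the sole explanation.

Isolates with same-species colonies inside the meropenem zone at either time join the positives. Only those clear at 40 hours qualify as screen-negative references. The miss rate is unknown, and subpopulations below roughly one in 100,000 cells may go undetected, so he should verify both groups by population analysis profiling.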